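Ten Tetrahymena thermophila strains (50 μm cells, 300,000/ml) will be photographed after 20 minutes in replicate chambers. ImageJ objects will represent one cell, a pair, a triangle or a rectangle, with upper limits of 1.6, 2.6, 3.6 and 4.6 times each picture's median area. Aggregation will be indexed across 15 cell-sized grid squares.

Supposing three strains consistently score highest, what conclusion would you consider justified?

The size rule works only if the median object is a single cell, so I'll check that first. Assuming a chamber 0.1 mm deep, there are about 30 cells/mm², covering roughly 3% of the picture. Chance contacts should be uncommon, and about half the objects would have to be clumps before the median became a pair. Even then, undercounting would tend to lower the strongest aggregators' scores.

Could splitting invent clusters instead? A cell about to divide has twice a newborn's volume, but only about 1.6 times its projected area, and less relative to the median. Most will still count as one, and each picture's own median absorbs strain differences in size. Placing real clumps into triangles or rectangles misplaces cells by perhaps one square, which is small against fifteen. These errors could swap close neighbours in the ranking, but are unlikely to create three consistent leaders.

Next I consider what the chamber and handling do. Pipetting disturbs existing groups, but 20 minutes lets these fast swimmers cross the field many times. The medium carries their secretions, which may be part of the behaviour being measured. Glass can hold cells, the coverslip restricts oxygen entry, and the lamp and drying edges can create gradients. Cells might therefore gather at a bubble or edge without attracting one another. To explain the ranking, though, that would have to recur in the same strains across chambers, and it should be visible as bands or fixed patches in the photographs. Nothing described suggests that it dominates.

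I would conclude that these three strains cluster most strongly at this density, spatial scale and time point, and that automatic splitting is unlikely to explain their lead. Positions alone don't tell me whether the cause is adhesion, chemical attraction or swimming behaviour, or whether the clustering is cooperative.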